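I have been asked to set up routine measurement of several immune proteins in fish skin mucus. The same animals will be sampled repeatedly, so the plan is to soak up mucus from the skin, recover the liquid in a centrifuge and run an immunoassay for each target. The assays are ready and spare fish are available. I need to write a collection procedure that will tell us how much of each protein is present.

Most people would pick one convenient absorbent and use it for everything. That would make my procedure uniform, but a material can release one protein and trap another, pushing it below detection. Salmon mucus shows the difficulty: medical wipes favour specific IgM over C5, gauze favours C5 over IgM, and cotton is poor for both. Those preferences have little evidence behind them and may not carry over to my species, targets or brands.

So my first job is to measure what each material gives back. I will scrape roughly twenty spare fish and dispense 300 µL of each sample into a series of 0.45 µm filter tubes. One stays free of absorbent, and the others hold comparable amounts of my candidates. I will spin them for ten minutes at 13,000 × g and 4°C, then assay matched filtrates on one plate per target.

Using calibrated concentrations, I will express each result as a percentage of its absorbent-free partner. My procedure will name a material for each protein, chosen for high recovery at both low and high levels. Any new target, species or brand means testing again.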